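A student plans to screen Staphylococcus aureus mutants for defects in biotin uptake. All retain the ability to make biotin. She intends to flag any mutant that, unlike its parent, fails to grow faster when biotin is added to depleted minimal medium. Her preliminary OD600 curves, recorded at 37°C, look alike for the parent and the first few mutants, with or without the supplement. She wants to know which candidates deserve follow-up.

Such curves arise from cells drawing on both homemade and supplied biotin. The supply speeds growth only when making the vitamin holds them back, and that can change with temperature.

**1. Can she identify or exclude uptake defects from these curves?**

She cannot. At the 37°C optimum, the parent itself may gain nothing from biotin, so losing uptake would leave growth unchanged. Her screen needs a condition in which the parent benefits.

**2. How should she find that condition?**

She should start at 30°C, where supplementation may shorten doubling time by around a third. Reports from other labs are mixed, so she must confirm this in her parent strain, testing below, at and above the optimum. She should wash cells, dilute to OD600 0.0001, compare no biotin with 4 nM, and allow about 40 hours at 30°C.

**3. How should she then choose candidates?**

She should fit exponential-phase ln(blank-corrected OD) against time and divide the supplemented slope by the unsupplemented slope. Mutants whose ratio repeatedly stays near one, while the parent's clearly exceeds it, merit a direct uptake assay.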